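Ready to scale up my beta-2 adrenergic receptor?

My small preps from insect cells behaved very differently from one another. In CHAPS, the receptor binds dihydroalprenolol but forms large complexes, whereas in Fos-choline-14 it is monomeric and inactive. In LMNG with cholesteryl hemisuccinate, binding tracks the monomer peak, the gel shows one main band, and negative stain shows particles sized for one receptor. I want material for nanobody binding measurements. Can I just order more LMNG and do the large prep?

Best answer: Yes, go ahead with LMNG.

Your first two conditions would matter if they were your only options. When a screen offers nothing better than inactive monomers or active oligomers, it is worth purifying in Fos-choline-14 supplemented with 0.1% CHAPS, never letting CHAPS become the larger component. That approach was worked out for one melatonin receptor. You already have binding in a clean monomer peak, with images supporting the size, so adding a harsh detergent would risk activity for no benefit.

Keep the same protein concentration and detergent-to-membrane ratio as in your small extraction, and increase the volume. Clear the extract by ultracentrifugation, scale the affinity resin to the load, and run gel filtration in your existing LMNG and sterol buffer. Collect the centre of the monomer peak, leaving out any leading shoulder.

Before the nanobody work, run a saturation curve on the final pool. Multiply Bmax (pmol/mg) by the receptor mass (kDa) and divide by a million to estimate the active fraction, since total protein can overstate how much functional receptor you have.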